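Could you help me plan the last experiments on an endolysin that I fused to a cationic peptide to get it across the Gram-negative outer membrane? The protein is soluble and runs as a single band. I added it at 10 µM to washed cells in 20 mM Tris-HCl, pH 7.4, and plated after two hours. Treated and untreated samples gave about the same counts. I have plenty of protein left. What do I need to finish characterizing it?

First find out whether that negative depends on the buffer. A fusion can appear inert in salt-free Tris at pH 7.4 yet kill by several logs in HEPES at the same pH, or in Tris at pH 8.0. Repeating your assay would miss this.

1. Prepare 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. These four conditions matter most. With spare protein, add pH 6.0, pH 9.0 and water. Check pH at 37°C, since Tris loses about 0.03 units per degree of warming and buffering is weak at the extremes.
2. Suspend washed cells in each at about a million CFU/mL. Pair every enzyme tube with a control receiving the same volume of storage buffer, keeping salt carryover low.
3. Incubate at 37°C, then neutralize and plate samples at 0, 1, 3, 6 and 12 hours. Killing may take hours, and optical density can miss it.
4. Calculate log10(control CFU/treated CFU) for each buffer, pH and time. Use the detection limit for empty plates, and exclude conditions in which controls die.
5. Titrate from 2.5 to 40 µM in the best condition that suits your intended use. The highest dose may not kill best.
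6. Confirm killing in three independent cultures against a threshold chosen beforehand, such as one log. Any constructs you compare need the same panel.
7. Separately test the salts, soil, temperature, contact time and strains of your application.

The evidence for this buffer effect is narrow and its mechanism is unsettled, so let your own counts choose the buffer. If killing appears, call the fusion conditionally active. Otherwise, drop it and report no detectable killing under the conditions listed. If your formulation is already fixed, test directly in it, and apply any rejection to that use alone.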